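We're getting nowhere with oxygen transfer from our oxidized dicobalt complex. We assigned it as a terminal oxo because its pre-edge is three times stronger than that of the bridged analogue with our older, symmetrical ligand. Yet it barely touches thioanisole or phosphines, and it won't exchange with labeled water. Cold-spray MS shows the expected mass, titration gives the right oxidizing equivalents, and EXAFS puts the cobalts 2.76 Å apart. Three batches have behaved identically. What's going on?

You probably have a bridged oxo complex. A 2.76 Å separation is typical of two single-atom bridges, and bridging oxygens are often slow to transfer or exchange. Mass and titration cannot distinguish the isomers, nor can pre-edge area alone. Intensity reflects 3d-4p mixing on loss of centrosymmetry, which short, uneven metal-oxygen bonds promote whether bridging or terminal. Your new ligand could plausibly triple it just by making the bridges lopsided or leaving one cobalt four- or five-coordinate.

A buried or hydrogen-bonded terminal oxo on a bridged core is less likely, as is ligand-centered oxidation. I'd check in this order:

- Refit the existing EXAFS, allowing unequal bridges if resolution permits. Symmetric oxo bridges should lie near 1.8 Å, while a terminal oxo should be nearer 1.65 to 1.7 Å, although one oxygen per two cobalts is easy to miss and a short bridge can mimic it.
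- Compare the edge with the precursor's. Little shift would suggest ligand oxidation, worth following up by EPR.
- Run resonance Raman using oxygen-18 oxidant, since water won't exchange. A band around 600 to 650 cm⁻¹ shifting by 25 to 30 cm⁻¹ supports two oxo bridges. A terminal stretch should lie higher.
- If Raman fails, calculate pre-edges for symmetric bridged, distorted bridged and terminal oxo models by TD-DFT, calibrated on your older complex. This tests whether distortion is enough for cobalt. Accept only a model that also matches the Co-Co distance.

If it is bridged, try hydrogen atom abstraction from TEMPO-H or a hindered phenol. For oxygen transfer, a coordinating Lewis base may open the core. Otherwise, redesign the ligand to hold the cobalts farther apart.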